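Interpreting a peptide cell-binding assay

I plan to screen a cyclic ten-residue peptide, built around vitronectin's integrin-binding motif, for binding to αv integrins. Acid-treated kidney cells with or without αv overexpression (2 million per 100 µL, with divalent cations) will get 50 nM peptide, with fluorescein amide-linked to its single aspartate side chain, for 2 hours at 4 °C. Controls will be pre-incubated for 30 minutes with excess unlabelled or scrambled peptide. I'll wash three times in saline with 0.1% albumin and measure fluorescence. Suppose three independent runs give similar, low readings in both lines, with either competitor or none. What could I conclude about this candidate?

Before reading anything into a flat result, look at where the dye sits. Vitronectin's integrin-binding motif is RGD, so your peptide's single aspartate must be the D of that motif. Its side-chain carboxylate coordinates the metal ion in the integrin β subunit's MIDAS site, which is why the assay needs divalent cations. Coupling fluorescein there turns the carboxylate into a neutral amide and puts a large group into the binding pocket.

Bulk alone would be a modest concern, because cyclic RGD peptides often tolerate dyes attached away from the motif. Here you have removed an essential contact. Even changing aspartate to glutamate largely abolishes binding, so I would expect essentially no specific signal at 50 nM. The competitors cannot reveal anything, since there is no bound probe for them to displace.

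A weak binder could also be lost during three washes, or the cells might display too little active αv heterodimer. Both are possible, but neither is needed to explain these readings.

You could conclude only that this conjugate shows no detectable binding, which says nothing about the unlabelled candidate. Remake it with the aspartate free and fluorescein on a spacer attached to a lysine or cysteine away from the RGD. Alternatively, titrate the unlabelled peptide against a validated fluorescent RGD ligand, or in a vitronectin adhesion assay, with your scrambled peptide as the negative control and cilengitide as the positive. I would keep the candidate until one of those has been run.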